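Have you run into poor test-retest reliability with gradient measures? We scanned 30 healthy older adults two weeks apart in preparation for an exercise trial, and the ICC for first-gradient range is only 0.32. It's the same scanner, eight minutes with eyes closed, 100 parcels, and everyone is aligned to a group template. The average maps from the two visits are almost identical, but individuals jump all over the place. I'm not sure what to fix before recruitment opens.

Poor reliability is a recognised problem with individual gradients, and 0.32 is unsurprising for range from eight minutes of data. My best bet is too little data combined with a fragile measure, since range depends on just two extreme parcels. Averaging across people removes that noise, which is why your group maps agree.

Start by comparing the first and second halves of each scan. Poor agreement within a visit points to scan length or unstable estimation, whereas good agreement within visits but not between them suggests day-to-day state. Then plot the between-visit changes against changes in motion and template fit. If the biggest jumps occur in people whose first two eigenvalues are close, their gradients are probably swapping or mixing, so align ten components together, without rescaling.

On the existing data, replace range with the difference between mean default-mode and sensorimotor scores. Also try 200 parcels and keeping 20% of connections, since the usual threshold leaves you only ten per row. If individual embeddings remain unstable, project each matrix onto a fixed template gradient. Keep this comparison short, because your ICC has a confidence interval of roughly zero to 0.6 and the winner will look better than it really is.

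For the trial, collect 20 to 30 minutes over three or four runs, with eyes open on a fixation cross and an eye camera if available. People often doze with their eyes closed, which alters connectivity. Pad the head well and standardise time of day, caffeine and medication timing. Leave about 48 hours after the last workout so that acute effects don't masquerade as training effects.

Pilot that protocol in as many returning volunteers as possible, aiming for an absolute-agreement ICC near 0.7, and plan to adjust for baseline in the analysis. If reliability stays below about 0.5, average two sessions per time point or make the gradient a secondary outcome, and power the trial on something more stable.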